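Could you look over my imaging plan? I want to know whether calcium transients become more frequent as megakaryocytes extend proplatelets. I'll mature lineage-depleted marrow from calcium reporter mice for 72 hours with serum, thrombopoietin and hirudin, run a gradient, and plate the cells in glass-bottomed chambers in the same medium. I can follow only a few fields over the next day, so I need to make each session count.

Each usable trace comes from a cell that happens to extend proplatelets in a field you are watching, so your yield depends on how many cells do that. Carrying serum into the chambers may cost you events. In at least some mouse marrow cultures, more mature megakaryocytes form proplatelets within a day once serum is removed, even without hirudin.

Leave maturation alone, and wash the cells into serum-free medium after the gradient. Because the benefit hasn't appeared in every lab, try it before booking long sessions. For three separate marrow preparations, plate half that way and half in your current medium with hirudin, at the same density and thrombopoietin concentration. After 24 hours, count all live megakaryocytes and those with proplatelets. A percentage that rises only because round cells died gives you nothing extra to record.

Serum-free marrow cells also make more tips, and narrower ones, so size your measurement regions accordingly and don't pool traces across media.

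If the cells stay healthy and both the count and the fraction improve, record without serum. If they don't, image as you planned.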